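This guidance is for finding persistent *Listeria innocua* in food plants by pulsed-field gel electrophoresis with AscI and ApaI. Under the PulseNet protocol, some dairy-plant strains give good AscI patterns but no usable ApaI pattern, and they include abundant types that recur for years. Requiring both profiles discards these strains and understates persistence. Where they dominate, you can lose about three quarters of your isolates, and the longest apparent persistence can shrink from over five years to about one.

The failure follows the AscI type and is probably a strain property rather than a random technical fault. DNA methylation might block the ApaI sites, or these strains might yield plugs that digest poorly through incomplete lysis or inhibitor carry-over.

Before excluding anything, tabulate ApaI failures by AscI type and by run. Then digest fresh, well-washed plugs of a few failing isolates with each enzyme, beside a control that ApaI is known to cut. If they now cut, use both enzymes with fresh plugs; if the control fails, correct the procedure and repeat the check.

If only those isolates fail again with ApaI, the first thing to try is keeping them and typing the collection by AscI. Record "ApaI non-typeable" beside the pattern, but do not treat it as evidence of identity, since different sequence types share it. Compare persistence lists with and without these isolates to see what exclusion would hide.

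One workable procedure uses 50 U of enzyme for 4 h, at 37 °C for AscI and 30 °C for ApaI. Run a 1% agarose gel in 0.5 × TBE for 22.5 h at 6 V/cm and 14 °C, with 4–40 s pulses and a 120° angle. Cluster by Dice similarity and UPGMA with 1.5% position tolerance, counting only indistinguishable patterns as identical. One definition of persistence is recurrence within a plant over at least six months, although reintroduction also produces recurrence. Multilocus sequence typing can support the groupings but resolves fewer types than AscI.

The failure occurs in Austrian dairy isolates of sequence types ST1597 and ST603, though apparently not in every ST603 isolate. Other *L. innocua* types and *L. monocytogenes* from that setting type with both enzymes. In other regions, food sectors or species, tabulate failures anyway, and run the control digest before changing your typing scheme.

By default, use two-enzyme pulsotypes where both enzymes work, and keep every isolate with a good AscI pattern in the persistence analysis.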